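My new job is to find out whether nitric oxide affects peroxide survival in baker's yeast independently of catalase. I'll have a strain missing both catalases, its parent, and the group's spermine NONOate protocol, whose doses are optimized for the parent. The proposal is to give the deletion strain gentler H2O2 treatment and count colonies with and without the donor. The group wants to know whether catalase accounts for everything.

The peroxide is being adjusted for the mutant, but the donor dose still belongs to the parent. I know that this goes wrong in E. coli. Without catalase, those cells are sensitized by 0.06 mM DEA NONOate and not by 0.6 mM, even though 0.6 mM is more effective in wild type. Anyone who carries the larger dose over misses a real pathway. The reason it fails is still open.

I have a different species and a different donor, and the low-dose advantage isn't established for either. I therefore can't import those concentrations, but I can make the same comparison with ours.

I'll begin by titrating H2O2 alone until the mutant stops growing yet stays viable. At that level I need no donor, the protocol dose and a tenth of the protocol dose. I also need those three without peroxide, or I could mistake donor toxicity for sensitization. All six get replicate cultures. Since pH and escaping gas change the NO exposure, I'll keep the medium and vessels the same and let survival guide the final doses.

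For each donor level, I'll calculate the expected surviving fraction as the donor-only fraction times the peroxide-only fraction. The observed fraction with both has to undershoot that by more than my replicate scatter before I call it sensitization.

Then there is the mechanism. In E. coli the second route involves blocked respiration and the flavin reductase Fre, and deleting fre nearly removes the low-dose effect. That check doesn't transfer directly, so a positive result in yeast won't entitle me to name the same pathway.

If both doses are negative, I'll try further concentrations of each agent and further time points. Even then I can only write that I detected no sensitization, since a target could remain. If the protocol dose works, it stays. If only the tenth works, I'll move the project to the lower dose. Both go into the first experiment.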